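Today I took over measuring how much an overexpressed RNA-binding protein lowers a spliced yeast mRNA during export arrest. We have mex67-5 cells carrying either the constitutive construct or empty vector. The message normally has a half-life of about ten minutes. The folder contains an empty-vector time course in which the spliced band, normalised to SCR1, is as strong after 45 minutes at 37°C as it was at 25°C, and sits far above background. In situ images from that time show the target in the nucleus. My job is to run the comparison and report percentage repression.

The spliced band in an export-arrested culture comes from leftover cytoplasmic mRNA plus whatever mature RNA survives in the nucleus. For some targets, the nuclear exosome removes so much retained RNA that even the empty-vector band nearly disappears. Further repression is then hidden, and it makes sense to use mex67-5 rrp6Δ and harvest while the control is still strong.

Is that happening here? Our control band is undiminished at 45 minutes. I should make sure that it is not simply old message. The remaining fraction is about 2^(−t/h), and with t at 45 minutes and half-life h at ten, that is roughly 4%. The nuclear in situ signal agrees. This transcript stays abundant while trapped, so I have plenty of room to see it fall. Deleting RRP6 would add strain construction and a second perturbation that I do not need.

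I will go ahead in mex67-5. I will grow independent transformants of each plasmid in selective medium at 25°C to early log phase, with wild-type cells as a control for heating. After collecting baseline samples, I will shift half of each culture to 37°C and harvest both halves at 45 minutes.

On the Northern blot, I will measure spliced and unspliced RNA separately, using unsaturated exposures and dividing each by SCR1. I will not treat their ratio as a splicing rate, because decay contributes to both.

With S standing for normalised spliced signal, I will report 100 × [1 − S(construct)/S(empty vector)], always pairing samples of the same strain, temperature and time. Baseline repression goes in the next column, since the protein was present before export stopped.

Experience with retained transcripts differs between labs, so I will confirm that the empty-vector band is still strong on each new blot. Provided it is, the ordinary comparison answers the question.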